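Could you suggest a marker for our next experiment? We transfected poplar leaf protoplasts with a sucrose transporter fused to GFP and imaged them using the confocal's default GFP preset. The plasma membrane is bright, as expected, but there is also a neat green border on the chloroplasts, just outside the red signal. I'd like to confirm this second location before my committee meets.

Hold off on the marker until you know what makes that border glow. Default GFP settings can pick up chloroplast autofluorescence as an outline, despite chlorophyll's red emission peak. An envelope marker could overlap that outline perfectly with no GFP present.

Prepare untransfected poplar protoplasts and image them at matching power, gain and display settings. Then do the decisive measurement, which is green-channel lifetime imaging of the transfected cells. Compare the border with your bright plasma membrane and with the chloroplast interior. Expect roughly 2–3 ns for GFP and usually less for background, but trust your own references. If your facility lacks the hardware, unmix spectra using GFP and unlabeled chloroplasts as standards.

Also scan for cleaner wavelengths, starting with 482 nm excitation and 525–542 nm detection. If the border lacks GFP's lifetime, or vanishes while the plasma membrane stays bright, treat it as autofluorescence. If it proves to be GFP, a marker becomes useful. For now, tell your committee that only the plasma membrane location is established.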